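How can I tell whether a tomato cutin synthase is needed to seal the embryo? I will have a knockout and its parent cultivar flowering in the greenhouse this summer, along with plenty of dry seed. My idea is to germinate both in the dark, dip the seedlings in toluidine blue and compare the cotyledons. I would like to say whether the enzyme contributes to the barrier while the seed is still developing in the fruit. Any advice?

Your conclusion is about embryos inside the fruit, but your samples will already have germinated. In Arabidopsis, there is at least one cutin-biosynthesis mutant with leaky etiolated seedlings whose fully expanded, immature embryos stain much as wild type does. Whether tomato behaves that way is an open question, so compare both stages, and base the claim on dissected embryos.

1. Tag flowers on the day they open. Sample the parent cultivar at several fruit ages to find when its embryos are fully expanded, still immature and able to exclude dye. Take care over this. Wild-type Arabidopsis embryos become noticeably less permeable at mid torpedo and tighten further afterwards, but you need to establish tomato's own timetable.
2. Dissect both genotypes at that age in one session. Free the embryos from the seed coat and endosperm, check that their stages match, and throw out any you nick.
3. Include a tomato line with leaky embryos if you can get one. Otherwise, Arabidopsis ale1-4 embryos can show that the dye works, though they cannot validate the exposure for tomato.
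4. Try the Arabidopsis recipe first. Lower the embryos in baskets into 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween-20 for one minute, then wash five times in plenty of tap water.
5. If the parent stains or the leaky control stays clear, adjust stage, handling or dye. When the controls behave, score about 30 embryos per genotype.
6. Stain dark-grown seedlings of both genotypes as supporting evidence.

If the knockout leaks at both stages, report an embryonic barrier defect and switch to seedlings for routine work. If only its seedlings leak, give fresh embryos of both genotypes a longer dip to look for a subtle difference. Should they still match, write that leakage is detectable only later, and leave out any claim that the embryonic cuticle is normal. For now, start tagging flowers.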